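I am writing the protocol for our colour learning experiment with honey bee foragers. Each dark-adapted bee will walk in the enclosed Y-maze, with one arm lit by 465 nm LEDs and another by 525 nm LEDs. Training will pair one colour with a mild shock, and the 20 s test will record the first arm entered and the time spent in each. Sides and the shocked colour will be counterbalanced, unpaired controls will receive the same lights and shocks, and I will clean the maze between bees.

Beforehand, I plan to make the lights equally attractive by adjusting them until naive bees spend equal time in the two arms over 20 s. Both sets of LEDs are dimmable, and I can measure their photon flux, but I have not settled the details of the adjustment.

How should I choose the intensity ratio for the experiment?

Your bees will reach the test having already seen both lights throughout training, so think about what state their eyes will be in. A naive bee straight from the dark is highly sensitive, whereas a trained bee will be partly light-adapted. Your two LEDs drive the blue and green receptors in different proportions, and those receptors need not lose sensitivity equally. Her urge to walk towards light may also change with time in the maze. A ratio that balances fresh bees could therefore be off by the time you measure learning.

You are right to match by behaviour, because equal photon flux does not guarantee equal attraction. I am not worried about a favoured arm or scent trails, given that you swap sides and clean the maze. Shock could shift colour preference by itself, but your unpaired controls will account for that. Together with counterbalancing, they should also stop a leftover bias from passing as learning. What they cannot recover is sensitivity: if bees already avoid one colour at the test, you have little room to see them learn to avoid it.

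So I would calibrate on bees that are naive to the shock but have otherwise been through your protocol. Give them the same dark adaptation, the full sequence of training lights and the same delay before the 20 s test. Fix green at a moderate level that gets them walking reliably, and try about five blue levels in twofold steps around equal photon flux, measured at the choice point. Use each bee once, with the same ratio during her exposure and test. Then fit the share of arm time spent in blue against the log of the ratio, and find where it crosses one half.

I cannot tell you how far that point will lie from the dark-adapted match, and it may be close, but I am confident it is the relevant one. Confirm it in a fresh batch handled the same way, since 20 s scores are noisy, then write those two photon fluxes into the protocol and hold them fixed for every group.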